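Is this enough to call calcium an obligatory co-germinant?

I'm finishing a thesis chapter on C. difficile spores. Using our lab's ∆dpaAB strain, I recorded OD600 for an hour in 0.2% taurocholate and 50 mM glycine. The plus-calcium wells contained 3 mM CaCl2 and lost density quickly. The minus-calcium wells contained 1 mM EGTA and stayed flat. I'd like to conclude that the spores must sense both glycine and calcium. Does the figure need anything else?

Your 1 mM EGTA is at least a hundred times the 2–10 µM that already inhibits germination. Such sensitivity suggests that spores need a trace of calcium, probably as a cofactor, far below the amounts that act as a signal. For scale, 0.2 mM speeds germination alongside glycine, and calcium as the only co-germinant takes millimolar levels. You removed the trace along with the signal, so those wells would be flat whether or not the signal is required.

Keep ∆dpaAB, which avoids the calcium that wild-type spores release onto one another, and rebuild the figure in three panels.

Panel A answers your question. Use the same taurocholate and glycine in everyday buffer, with and without 3 mM CaCl2, and label the latter "no added calcium." Put no EGTA in it. Skip Chelex as well, since it might also remove the trace, though this has not been tested. If these spores germinate, calcium is not an obligatory co-germinant.

Panel B is an EGTA titration from zero to 50 µM without added calcium, with closely spaced points between 2 and 10 µM. Pick the smallest concentration that stops most germination. About 5 µM is typical, but that comes from one strain background in HEPES/NaCl at pH 7.5, so find your own.

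Panel C compares no addition, that EGTA dose, equimolar CaCl2, and the pair together. Even partial rescue supports a trace requirement, provided the calcium alone does not stimulate. Otherwise, the roles remain unresolved at that dose.

Don't dismiss a shallow curve in panel A, where a 10–15% fall over the hour is normal. Run ∆cspC for settling and 1% taurocholate with 10 mM glycine for a stronger response, and blot for pro-SleC cleavage if in doubt.

In the discussion, say that the cofactor role is an inference, with no identified target and a chelator that also binds other metals. Nothing here would establish calcium independence.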